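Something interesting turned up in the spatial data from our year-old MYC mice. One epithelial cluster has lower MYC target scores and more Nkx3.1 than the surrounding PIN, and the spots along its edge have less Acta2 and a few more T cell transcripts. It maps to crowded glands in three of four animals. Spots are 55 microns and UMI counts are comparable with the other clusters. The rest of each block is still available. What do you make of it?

My best bet is cribriform PIN, possibly with microinvasion. Crowded glands at this age, with less Acta2 and some T cells at the edge, suggest loss of the smooth muscle sheath and a local host response. In MYC mice the sheath often goes while lesions are still pre-invasive, so low Acta2 doesn't establish carcinoma. Higher Nkx3.1 doesn't make them benign, since it can rebound as MYC falls in both cribriform and early invasive lesions.

The main alternative is benign or transgene-low epithelium among the PIN, possibly from a neighbouring lobe. Each spot also mixes several cells, so less Acta2 could simply mean less stroma between packed glands, even with comparable UMI counts.

The blocks should settle it. Cut serial sections close to the assayed face for H&E, smooth muscle actin, p63, laminin, MYC, NKX3.1 and CD3, including the fourth animal. Multilayered glands that keep some basal cells and don't enter stroma are cribriform PIN, even with almost no sheath. Buds entering stroma are apparent microinvasion, and often look less atypical than PIN. Reserve unequivocal carcinoma for infiltrating glands with no basal cells, confirmed on another level. Bland, MYC-negative glands with intact sheaths would indicate benign tissue, and tangentially cut PIN can also look crowded. Have a pathologist read them without the cluster map.

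Meanwhile, compare the cluster with PIN and normal glands from the same lobe, animal by animal. If your transgene is human MYC, a mouse-only reference or probe set won't measure it properly, so use an antibody that recognises the human protein. Give the T cell signal little weight until CD3 confirms it.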